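A population grown under a handicap fills up with whichever members escape it.

In dividing T cells carrying an HIV reporter, integrated viral copies dwindle, probably because cells expressing them are outgrown. A drug that both reduces integration and silences the virus prevents this decline, so a late count can hide its effect.

Likewise, after a gene editor is delivered with the toxic polymer polyethylenimine, the edited fraction can shrink although the edit is harmless. The edited cells probably took the heaviest dose and fell behind. Both measurements describe the winners of an unplanned race.

**Exercise.**

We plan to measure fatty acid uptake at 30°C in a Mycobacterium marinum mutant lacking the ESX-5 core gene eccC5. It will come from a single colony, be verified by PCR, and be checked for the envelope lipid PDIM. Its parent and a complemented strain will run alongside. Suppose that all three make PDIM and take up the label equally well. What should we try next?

**Solution.** The mutant must grow without something normally essential, and such a demand favours cells with a compensating change. Gene loss is the handicap here, and colony isolation is the race. Unlike the mammalian cultures, it offers no early sample, because selection is over once there is a colony.

The known escape from ESX-5 loss is a leaky outer membrane. That could admit the label and make us wrongly dismiss a role in uptake.

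Normal PDIM cannot clear the strain, since it excludes only one cause of leakiness. Test the barrier next. Overlay all three strains on 7H10, add discs containing 200 µg ampicillin and 25 µg clavulanic acid, and compare inhibition areas in triplicate. If both mutant and complemented strain are hypersensitive, confirm that complementation restored secretion of PE_PGRS proteins. If it did, infer a secondary defect, and report that uptake was tested only in a leaky background.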